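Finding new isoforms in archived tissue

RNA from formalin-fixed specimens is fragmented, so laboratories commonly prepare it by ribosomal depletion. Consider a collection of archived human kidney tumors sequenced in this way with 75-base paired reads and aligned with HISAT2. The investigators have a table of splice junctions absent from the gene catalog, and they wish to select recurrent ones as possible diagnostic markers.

Screen every junction for similar flanks and genomic copy number before ranking or assembling anything. EASTR does this by aligning 100-base windows around the two splice sites and mapping the matching segments back to the genome. Remove the alignments it flags. Archived total RNA is rich in intronic repeats, and aligners can split an unspliced read between adjacent copies. Because patients share those copies, the false intron recurs, often with a canonical motif and ample overhang. Repeat overlap alone does not justify rejection, and surviving markers still require experimental confirmation.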